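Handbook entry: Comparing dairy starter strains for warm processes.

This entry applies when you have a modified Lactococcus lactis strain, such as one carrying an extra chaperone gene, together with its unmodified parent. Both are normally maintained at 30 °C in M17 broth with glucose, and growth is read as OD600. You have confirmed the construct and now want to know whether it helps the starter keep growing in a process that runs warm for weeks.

1. Choose a temperature that impairs the parent without stopping it, and hold it within 0.5 °C. Excessive heat can overwhelm both strains.
2. Grow five colonies per strain separately at 30 °C to obtain independent lineages, then start each at OD600 0.1 in the heat.
3. Every 24 hours, read the density and dilute back to 0.1 in fresh broth, transferring 0.1 × final volume / measured OD600. Renewed division dilutes material made at 30 °C, which may initially support both strains.
4. Complete about seven passages, however alike the strains look at first. This step matters most, because a benefit can stay invisible for a day or two and escape a single growth curve.
5. Plot all readings and continue until neither strain drifts. The expected delay rests on limited yeast evidence, so your plot must establish it for Lactococcus.
6. Average each lineage over a stable window specified beforehand, such as the last three passages, because its daily readings are related. Compare strains by a two-sided Welch's t-test on those averages.

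Do not use this procedure to assess survival of a brief heat treatment.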